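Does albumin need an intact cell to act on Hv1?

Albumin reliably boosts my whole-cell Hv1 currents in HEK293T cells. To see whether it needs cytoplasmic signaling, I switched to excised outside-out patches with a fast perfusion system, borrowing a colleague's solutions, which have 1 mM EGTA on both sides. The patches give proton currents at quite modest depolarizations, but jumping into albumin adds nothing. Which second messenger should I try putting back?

Take EGTA out of the external solution before blaming excision. By itself it can lower Hv1's activation voltage by about 40 mV, leaving albumin no further effect. Expose each patch to chelator-free solution, albumin, EGTA and both together, matching pH and washing between applications. If the response returns without EGTA, you have no missing messenger to chase. That still would not prove binding, since albumin also captures inhibitory zinc. For that question, use the low-zinc-affinity mutant H140A, S3–S4 loop mutants and a FRET measurement of association.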